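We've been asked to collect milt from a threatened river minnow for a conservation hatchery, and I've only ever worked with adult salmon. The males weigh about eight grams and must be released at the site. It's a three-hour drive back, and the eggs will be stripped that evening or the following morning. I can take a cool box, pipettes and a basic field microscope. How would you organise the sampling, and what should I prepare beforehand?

I'd collect into capillaries and carry each male's milt chilled in extender. Expect only a few microlitres, and rehearse on a common minnow first, including overnight storage.

1. Confirm that permits cover anaesthesia and release. Pack 5 to 10 µL capillaries, labelled microtubes, a wet sponge and aerated recovery buckets.
2. Prepare a cyprinid extender, or Hanks' balanced salt solution at about 300 mOsm/kg. Don't rely on salmon extender, since cyprinid sperm are held inactive mainly by osmolality rather than potassium.
3. Lightly anaesthetise each male in buffered MS-222, starting around 50 to 80 mg/L. Rinse him, lay him on the sponge and blot the vent.
4. Stroke very gently towards the vent with the capillary in place, rejecting milt contaminated with faeces. Keep air exposure to about 30 seconds. Urine can activate sperm early, so if it's hard to avoid, draw milt straight into a pipette tip preloaded with extender, urine included. The benefit is uncertain in minnows, so compare both methods when rehearsing.
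5. Expel immediately into a microtube, with about five volumes of extender in total. Check that sperm in a trace are motionless in extender and swim when water is added. Judge samples containing urine by this test before discarding any.
6. Carry tubes at about 4 °C with plenty of air space, insulated from the ice packs. Release males once they swim normally.

Ask for the eggs that evening if possible, and recheck motility before stripping females. Collect from more males than you need, and fertilise separate egg portions with each to preserve diversity. If males give nothing, try others instead of squeezing harder.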